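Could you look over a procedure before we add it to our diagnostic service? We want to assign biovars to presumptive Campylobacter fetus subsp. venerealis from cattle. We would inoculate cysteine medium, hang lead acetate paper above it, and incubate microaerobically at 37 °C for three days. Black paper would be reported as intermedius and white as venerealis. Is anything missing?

As written, your procedure can send out intermedius isolates under the name venerealis. Some have not blackened the paper by day three, although most of these will by day five. Biovar venerealis remains negative over that time. I would revise it as follows.

1. Establish the subspecies by PCR, because subsp. fetus usually darkens the paper too. Use ISC2 primers for ISCfe1, and insist on nahE as well, since those primers are known to amplify a strain of C. hyointestinalis.
2. Run a blank vial, a biovar venerealis strain and a known H2S-producing intermedius strain for five days. If either of the first two blackens, or the third fails to, investigate purity and reagents.
3. Read at 72 hours, then return every negative to the incubator until day five. This is the essential change. A positive on either day is intermedius.
4. Test the remaining negatives by L-cysteine transporter PCR. Report 310 bp as venerealis. For 714 bp, favour intermedius and state both the genotype and the negative strip.

Advertise a turnaround that covers five days of incubation plus PCR.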